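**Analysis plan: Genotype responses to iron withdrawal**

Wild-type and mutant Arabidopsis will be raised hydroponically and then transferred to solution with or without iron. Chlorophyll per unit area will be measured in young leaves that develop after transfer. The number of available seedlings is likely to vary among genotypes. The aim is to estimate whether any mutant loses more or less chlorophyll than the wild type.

We will test the interaction between genotype and iron supply using containers as replicates, comparing only those matched for volume per plant. Pooling unequal densities could mimic tolerance, because crowded plants accumulate less manganese and zinc, which appear to worsen chlorosis after entering through the induced iron-uptake system. Each plant, including controls, will therefore receive its own 400 ml, with normal Hoagland manganese, zinc and sulphate and uniform renewal. We will report each metal's supply as concentration × volume ÷ plant number. Because the evidence is limited, a density pilot will check the effect locally.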